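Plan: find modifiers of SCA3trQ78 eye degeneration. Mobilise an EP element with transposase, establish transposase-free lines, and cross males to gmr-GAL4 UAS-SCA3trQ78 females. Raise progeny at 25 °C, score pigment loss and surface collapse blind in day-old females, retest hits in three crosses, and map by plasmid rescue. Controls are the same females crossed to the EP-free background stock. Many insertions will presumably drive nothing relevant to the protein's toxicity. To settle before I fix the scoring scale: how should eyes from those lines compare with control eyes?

Each EP element carries its own UAS sites, so experimental flies have one more GAL4 target than controls. Could that divert enough GAL4 to lower SCA3trQ78 expression and improve every eye? GAL4 would have to be limiting, but gmr drives it strongly, and a single element adds only about fourteen binding sites. Any competition should be slight beside differences visible by eye, and would be much the same across lines. An insertion that really disrupts the driver system would be an occasional hit to sort out at follow-up, and would not shift the bulk of the collection.

Lines driving nothing relevant should therefore look like the controls, with the same pigment loss and surface collapse, within ordinary fly-to-fly variation. Set the control phenotype at the middle of the scale, with grades for milder and more severe damage on either side. Use the spread among control crosses to define no change, and expect most lines to fall there. Call a candidate modifier when it falls outside that range in the same direction in all three retests.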